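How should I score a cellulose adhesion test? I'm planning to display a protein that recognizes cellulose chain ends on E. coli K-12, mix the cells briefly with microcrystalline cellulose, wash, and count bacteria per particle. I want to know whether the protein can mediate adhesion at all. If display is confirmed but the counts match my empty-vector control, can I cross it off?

**Best answer:** Not yet. Baker's yeast displaying the end-binder Cea1A fail to stick specifically to untreated New England Biolabs chitin beads in brief assays, yet bind efficiently after partial chitinase digestion. Whether cellulose behaves likewise is unsettled, but if so, you would discard a working protein.

Test both strains on untreated particles and on particles partly digested with cellulase, then rinsed of released sugars. If neither binds specifically, vary digestion and check protein activity. If untreated particles work, skip digestion. If only digested ones work, use those.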